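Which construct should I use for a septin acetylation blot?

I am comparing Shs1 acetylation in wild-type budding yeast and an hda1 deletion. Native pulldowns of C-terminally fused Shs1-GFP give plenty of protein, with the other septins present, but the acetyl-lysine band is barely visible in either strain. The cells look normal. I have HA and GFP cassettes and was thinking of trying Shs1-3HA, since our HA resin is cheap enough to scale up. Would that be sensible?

Best answer: Tag Cdc11 with GFP in both backgrounds and leave Shs1 untagged. GFP on the Shs1 C terminus greatly weakens its acetylation signal even when cells look fine. Triple HA apparently does too, although poor recovery may contribute, so scaling that up is unlikely to help. Purify intact septins through Cdc11-GFP, washing in 300 mM sodium acetate with 0.5% NP-40. Resolve native Shs1 from Cdc3 using 7.5% acrylamide, then compare the strains by dividing that band's acetyl signal by the Shs1 recovered.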